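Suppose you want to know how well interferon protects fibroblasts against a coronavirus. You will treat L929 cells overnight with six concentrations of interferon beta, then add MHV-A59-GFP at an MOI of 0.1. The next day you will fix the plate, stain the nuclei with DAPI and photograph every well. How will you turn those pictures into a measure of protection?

Most of you would measure the green, and you should. But this virus fuses cells, and some of the resulting syncytia aren't green at all. The likeliest explanation is that GFP disappears as cells die. Score only fluorescence, and those nuclei get counted as protected. I can't give you a percentage, or promise that every dark clump is infected, so you'll have to look.

First, get the timing right. Follow GFP and Annexin V every hour for two days in a pilot. Green peaks at about 20 to 24 hours, and then death takes off. Fix near that peak, though even an early fixation may leave dark syncytia.

Next, have your software search the DAPI channel by itself for unusually tight groups of nuclei wider than 40 micrometers. That finds them whether they glow or not. Compare the dark ones with those in uninfected wells of equal density, and stain for viral antigen if you can.

If they're rare, stay with GFP and nuclear counts. If they're common and tied to infection, report syncytia too at every interferon dose.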